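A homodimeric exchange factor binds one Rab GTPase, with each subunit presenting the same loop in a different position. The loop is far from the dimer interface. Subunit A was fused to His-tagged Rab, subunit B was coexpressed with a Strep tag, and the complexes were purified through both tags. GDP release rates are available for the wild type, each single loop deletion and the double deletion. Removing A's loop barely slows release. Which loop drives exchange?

The usual approach calculates retained activity, R = (k_mutant − k_double)/(k_WT − k_double), and calls A's loop dispensable when R approaches 1. Its flaw is assuming that the complex captured is the complex assayed.

Consider what produces the signal. Contacts with Rab can hold the entire assembly together, so losing A's loop may release B after purification, despite an untouched dimer interface. B retains its loop and pairs into wild-type homodimers, which may stimulate the abandoned fusions. If a fraction f stays intact, the initial rate per Rab is approximately

k_mutant = f × k_intact + (1 − f) × k_rest,

where k_rest includes that stimulation. One rate cannot determine three unknowns, so a high R is compatible with a low k_intact.

You must therefore establish that f is near 1. Run all four constructs through size exclusion with multiangle light scattering in assay buffer at assay temperature. Assign roles only from single species of the correct mass, without free dimer or larger assemblies. Report other rates as mixture properties. Dissociation alone does not prove rescue, so test its plausibility by titrating wild-type dimer into the double deletion.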